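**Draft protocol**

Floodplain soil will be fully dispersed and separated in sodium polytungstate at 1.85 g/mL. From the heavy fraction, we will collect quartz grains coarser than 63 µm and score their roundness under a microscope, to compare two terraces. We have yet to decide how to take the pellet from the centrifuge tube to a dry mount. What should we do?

**Comments**

Aggregates posing as grains are the familiar worry, but full dispersion deals with them. The open step involves cleaning a sample before describing it, which skews the description if part of the target can leave with the waste. In carbon budgets it can: three washes of a sodium-treated pellet mobilise about a tenth of soil carbon, so those pellets are dried and weighed with their salt.

That loss needs something that dissolves or escapes as fine particles. Your quartz is effectively insoluble, and a sieve retains the sizes you want. Wash in the ordinary way.

1. Aspirate the heavy liquid for recycling.
2. Transfer the pellet to a 63 µm sieve.
3. Rinse with deionised water until the salt is gone and the water runs clear.
4. Dry the grains, mount them and score the quartz.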